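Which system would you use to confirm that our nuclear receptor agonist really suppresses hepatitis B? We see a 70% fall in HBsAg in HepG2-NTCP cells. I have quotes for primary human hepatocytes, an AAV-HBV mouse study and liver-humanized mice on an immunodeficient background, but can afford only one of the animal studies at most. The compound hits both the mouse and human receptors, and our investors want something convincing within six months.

I'd use primary human hepatocytes first, then spend the animal budget on humanized mice only if the effect holds. Nuclear receptor signaling is altered in HepG2 cells, so primary cells are the quickest meaningful test, and humanized mice add real infection and cccDNA in human hepatocytes.

Allow six to eight weeks for two or three donors. Establish infection for five to seven days, then run a dose response for about ten days, followed by washout. Measure HBsAg, HBeAg, viral RNA and DNA, and cccDNA, alongside a receptor target gene. Albumin and viability will show whether you are simply impairing secretion or harming cells. Use receptor knockdown to confirm the mechanism and an HBV siRNA as the positive control, since entecavir barely moves HBsAg.

Meanwhile, check mouse exposure and tolerability, and reserve already infected animals with a cancellation clause, because reaching stable viremia can take about eight weeks. Aim for six to eight per group, four weeks of dosing and two to four of follow-up. Track human albumin so graft loss isn't mistaken for efficacy, and agree on success beforehand, as 70% is only half a log.

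AAV-HBV is the better choice if you expect the compound to work through adaptive immunity, or if humanized mice cannot meet your deadline. Your compound's mouse activity makes it a reasonable fallback, but it lacks natural infection and spread.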